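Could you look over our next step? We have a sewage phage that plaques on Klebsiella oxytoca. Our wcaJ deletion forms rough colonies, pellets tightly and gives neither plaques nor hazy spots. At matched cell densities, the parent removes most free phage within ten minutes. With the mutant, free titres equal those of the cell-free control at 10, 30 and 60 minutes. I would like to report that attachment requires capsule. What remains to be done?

Go ahead with that reading. A rough mutant can mislead when it keeps binding phage, sometimes most of the input within an hour, because even ΔwcaJ cells may retain large polysaccharide. That calls for a polysaccharide gel and a comparison of different capsule mutants. Your mutant stays at background for the whole hour, so there is no leftover binding to explain.

Complement wcaJ, confirm that adsorption and plaques return, and write it up. Reports of retained polymer vary between labs, so check the late sample again whenever you change host or phage.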